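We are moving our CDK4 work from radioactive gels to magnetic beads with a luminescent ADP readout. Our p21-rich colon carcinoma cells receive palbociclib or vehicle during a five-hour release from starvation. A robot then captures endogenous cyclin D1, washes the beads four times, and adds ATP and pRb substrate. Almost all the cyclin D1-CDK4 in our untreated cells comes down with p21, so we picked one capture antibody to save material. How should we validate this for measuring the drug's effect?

Those four washes should strip away a reversible inhibitor, so your luminometer will report what the captured kinase can do without palbociclib. Expect cyclin D1 beads to stay active, with T172 phosphorylation intact, even when CDK4 is inhibited inside the cells.

The overlap with p21 in untreated cells does not make the two captures interchangeable. After treatment, the active kinase seems to be free of p21. Activity and T172 phosphorylation therefore drop on p21 beads while persisting on cyclin beads.

Program parallel cyclin D1, cyclin D3 and p21 captures from each sample. Blot each for CDK4, cyclin and p21, then give both CDK4 recovery and background-subtracted luminescence divided by recovered CDK4. On selected eluates, use two-dimensional gels to obtain phosphorylated over total CDK4. Roscovitine, present for the whole release, should lower that ratio on cyclin beads.

Save some input for phospho-pRb over total pRb, and let this decide whether a dose works. The p21-free state is inferred from limited evidence, so test whether treated lysate cleared of p21 still yields active cyclin D1 complexes.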